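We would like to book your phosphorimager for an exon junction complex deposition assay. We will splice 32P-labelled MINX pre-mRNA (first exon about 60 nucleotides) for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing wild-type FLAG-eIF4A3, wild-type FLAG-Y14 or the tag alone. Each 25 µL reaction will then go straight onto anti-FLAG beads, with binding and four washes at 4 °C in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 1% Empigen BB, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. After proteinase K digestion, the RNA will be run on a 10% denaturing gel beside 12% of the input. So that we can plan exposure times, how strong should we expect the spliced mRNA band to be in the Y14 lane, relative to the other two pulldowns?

We can start with what each bait should hold. Splicing deposits the complex about 20 to 24 nucleotides upstream of the junction, so a first exon of 60 nucleotides leaves enough room. eIF4A3 grips the RNA, and Y14 with Magoh locks it closed. Both baits therefore report largely the same particle, even though Y14 holds the RNA indirectly.

Could tagged Y14 fail to get in? It needs Magoh, which the HEK293 cells and nuclear extract supply. Too little bait would lose out to endogenous protein, while a large excess could outrun its partner or crowd the beads. Nothing stated puts us at either extreme, although expression differences could easily shift recovery a fewfold. Two hours at 30 °C is a normal time for MINX to yield plenty of spliced product.

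The buffer deserves the most thought. If we wash too gently, RNA sticks in every lane, including the tag control. If we wash too harshly, we dismantle the complex, and there is no crosslink to save it. Empigen at 1% is stringent and strips many protein contacts, so we might imagine losing Y14 while eIF4A3 stays bound. However, eIF4A3 owes its stable grip to Y14 and Magoh, so breaking the core should weaken both pulldowns. The assembled core is also an unusually stable, interlocked structure, and we are keeping it at 4 °C in moderate salt with magnesium. Empigen is zwitterionic and generally compatible with antibody capture, and the deoxycholate is dilute. These conditions seem more likely to remove peripheral factors than to open the core, so its loss remains a risk without being our forecast.

We should expect a clear spliced mRNA band in the Y14 lane, comparable to eIF4A3 within about two to threefold and well above a nearly blank tag lane. We can be moderately confident of this, with tolerance of the detergent the main uncertainty. If we assume a typical recovery of a few percent to ten percent, both bands will be somewhat weaker than or similar to the spliced band in the 12% input, so we can book one overnight exposure for all the lanes.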